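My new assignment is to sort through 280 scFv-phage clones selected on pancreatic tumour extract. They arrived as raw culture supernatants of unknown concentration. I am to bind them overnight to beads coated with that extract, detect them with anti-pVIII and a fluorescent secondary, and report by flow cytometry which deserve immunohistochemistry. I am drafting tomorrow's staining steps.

I should put anti-pVIII, at 1 µg/mL, directly into the bead and phage mixture, shake for an hour at room temperature, and wash only afterwards, before the secondary. Washing first leaves nonspecifically attached phage exposed to ample antibody, so prolific clones can look positive. Free phage probably mop up that surplus, making background lower and less dependent on titre while binders remain detectable. Evidence is limited, so I'll check both orders on dilutions of scFv-free phage, alongside a known binder, and use the one with the flatter background.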